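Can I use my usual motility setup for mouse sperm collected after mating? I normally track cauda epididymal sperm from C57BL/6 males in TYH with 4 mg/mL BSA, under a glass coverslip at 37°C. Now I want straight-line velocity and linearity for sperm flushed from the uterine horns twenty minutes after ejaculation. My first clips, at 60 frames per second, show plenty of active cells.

You will need a different surface. Replay those clips and see how many active cells have heads that stay put. In BSA medium, fewer than a tenth of epididymal sperm typically adhere to glass, but you should anticipate about three quarters of fresh ejaculated ones doing so, probably because accessory gland secretions change their surface. That depresses both of your readouts. Waiting is no cure, since many remain stuck for hours and those released under capacitating conditions tend to be hyperactivated.

A reasonable first attempt is molten agarose, 0.5–1% in water. Dip both pieces of clean, warmed glass, drain, and dry. Build a chamber about 100 µm deep with the agarose inside, rehydrate it with TYH at 37°C, and remove the surplus.

Success is not guaranteed, so load coated and uncoated chambers from the same fresh flush. Your cauda samples would pass either way. Counting both temporary and permanent attachment, aim for around 10% or lower with normal tail movement. If you miss that, look for bare patches or try poly-HEMA.

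Keep your timing constant, analyze attachment-free tracks, and give the percentage attached per male.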